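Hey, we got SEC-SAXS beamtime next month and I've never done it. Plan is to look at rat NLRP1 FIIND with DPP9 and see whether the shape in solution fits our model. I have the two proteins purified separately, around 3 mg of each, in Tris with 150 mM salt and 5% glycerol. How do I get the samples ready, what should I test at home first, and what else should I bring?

Make the complex at home first and find out whether it survives dilution, because the beamline column will dilute it several-fold. Run each protein alone, then a mixture, on a Superdex 200 Increase or Superose 6 Increase, using about 100 µg per run. Start with two to three FIINDs per DPP9 subunit, incubated for an hour on ice. Look for an earlier peak containing both proteins on a gel, then reinject it to see whether it holds.

Check that your FIIND has partly self-cleaved, too. The published rat complex has two FIIND-derived copies per DPP9 subunit, one contributing only its freed C-terminal fragment, and DPP9 itself is a roughly 200 kDa dimer. Occupancy can therefore vary, so get a mass by SEC-MALS or mass photometry if possible. If assembly is poor, try a longer incubation or co-expression. If it dissociates, load more concentrated sample with excess FIIND. Should you still see only bare DPP9, consider co-expressing that fragment (UPA) as an extra SUMO fusion, since human FIIND can release too little of it even when cleaved. Rat may not need this, so compare masses with and without it.

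Your buffer is fine, and the glycerol helps limit radiation damage. I'd use 20 mM Tris at pH 7.5 to 8, 150 mM NaCl, your 5% glycerol and 1 mM TCEP. Aim for 50 µL at 5 to 10 mg/mL per injection, with two injections of complex and one of each protein alone. That will use much of your stock, so keep the trials small. Test a freeze-thaw on one aliquot, and spin samples for ten minutes at top speed before loading.

Bring a litre of filtered buffer from a single batch, some 10× stock, spare protein, concentrators, your tested column, home traces, sequences and model coordinates. Ask the beamline scientist now about columns, volumes, shipping and inline MALS.

On the day, run the complex early and check for a stable radius of gyration across the peak and a linear Guinier region. Fit with CRYSOL or FoXS, including tags and missing loops in your model. Prepare alternatives with different occupancies, since a good fit means more when the rivals fit worse.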